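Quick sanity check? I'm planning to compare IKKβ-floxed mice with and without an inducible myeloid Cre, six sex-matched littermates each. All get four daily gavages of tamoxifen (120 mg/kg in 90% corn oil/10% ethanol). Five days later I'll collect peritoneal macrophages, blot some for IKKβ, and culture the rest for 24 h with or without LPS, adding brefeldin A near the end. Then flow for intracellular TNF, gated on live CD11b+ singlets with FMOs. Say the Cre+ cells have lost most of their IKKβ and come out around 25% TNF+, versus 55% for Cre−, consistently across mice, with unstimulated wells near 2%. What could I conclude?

My first thought is that tamoxifen will linger five days after dosing and can alter macrophage responses. But both groups get the same drug and vehicle, so it would have to act very differently between littermates to open a 30-point gap. With controls rising from 2% to 55%, the cells clearly remain responsive. It might shift the absolute percentages, but I can't see it creating the difference.

What doesn't cancel is Cre itself, which is activated in only one group and can stress cells. It would need to halve the responding fraction among live cells, though, which seems unlikely after a short induction. Confirmed loss of a kinase central to NF-κB activation explains that much more readily.

I also wonder whether the live gate samples both groups equally, since IKKβ-deficient macrophages are more prone to die in LPS. Their loss would enrich for cells that escaped deletion, tending to understate the defect. I'd compare viable recovery, but wouldn't expect it to change the direction.

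So I'd conclude that myeloid IKKβ is needed for a full LPS-induced TNF response in these peritoneal cells, with deletion reducing the TNF-positive fraction by about 30 percentage points, or roughly 55%. That describes surviving CD11b+ cells making TNF during the brefeldin window late in the 24-hour stimulation, rather than total secretion or the early peak. I wouldn't read the remaining 25% as IKKβ-independent production, because incomplete deletion could account for much of it.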